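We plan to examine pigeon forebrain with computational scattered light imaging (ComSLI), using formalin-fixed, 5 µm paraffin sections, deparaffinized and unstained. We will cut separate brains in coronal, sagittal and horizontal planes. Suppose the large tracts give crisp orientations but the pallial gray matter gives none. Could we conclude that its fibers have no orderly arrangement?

The usual objection, that the fibers might run out of the section, is met by your three cutting planes. But you would be arguing from an absence after stripping out a material that may help generate the signal. How much a structure scatters depends on how its refractive index differs from its surroundings. When that difference shrinks, prominent features can persist while subtle ones fall below detection.

Your tracts would therefore vouch only for other tracts. Paraffin probably makes fine fibers more visible, and without it an orderly pallium could look random. So no, that conclusion would not follow.

The working rule for brain sections is to scan them in paraffin: xylene leaves white matter readable but reduces gray matter to noise, and staining is an incomplete repair. It rests on little material, so treat it as a suspicion for pigeon and test it. Dry adjacent sections below the wax's melting point, choose the exposure with the wax in place, and record a full rotation in 10–15° steps. Look for coherent pallial orientations that repeat between sections. Then dewax one and rescan it with the exposure readjusted. If those orientations disappear, the blank comes from preparation, and your conclusions should rest on the waxed scans.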